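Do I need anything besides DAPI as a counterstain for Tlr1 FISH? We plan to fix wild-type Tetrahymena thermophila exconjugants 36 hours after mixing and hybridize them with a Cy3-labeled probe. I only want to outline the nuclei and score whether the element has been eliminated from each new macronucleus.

DAPI is sufficient. An anti-DNA antibody is needed when assessing Pdd1p heterochromatin bodies at 14–16 hours, because they look DAPI-dim while still holding DNA. In wild-type cells at 36 hours, those bodies are long gone. Outline the nuclei with DAPI, then score the Cy3 signal within each new macronucleus. The micronucleus retains Tlr1, so its signal confirms that hybridization worked in that cell. Keep your counterstain, and count a negative new macronucleus beside a positive micronucleus as showing elimination.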